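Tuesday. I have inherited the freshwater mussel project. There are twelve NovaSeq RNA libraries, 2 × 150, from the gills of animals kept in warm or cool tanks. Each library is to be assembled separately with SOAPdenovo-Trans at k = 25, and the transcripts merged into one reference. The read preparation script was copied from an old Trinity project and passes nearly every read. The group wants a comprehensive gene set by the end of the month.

I can't assume that script transfers. Its light touch earns a few extra genes under Trinity or Trans-ABySS, but with this assembler and k it could leave me with half the BUSCO recovery. Presumably surviving miscalls or adapters break up the graph, though that is unproven. I wouldn't count on merging twelve damaged assemblies to repair them.

So I'll run Rcorrector first, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, in that order. I need both programs, because correction alone won't do it. If the log shows only about three quarters of the reads surviving, I will leave the settings alone. Genes recovered are what I have to deliver.

These thresholds rest on shorter plant reads, and NovaSeq bins its quality scores, so I should check them here. I'll assemble one library with each trimming regime and compare BUSCO, complete ORFs and read mapping.

Before launching all twelve, I'll also try k = 21 and multiple k-mers on the strict reads. Either might equal or surpass Trinity, so Trinity gets a run too. If it wins, I'll propose switching.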